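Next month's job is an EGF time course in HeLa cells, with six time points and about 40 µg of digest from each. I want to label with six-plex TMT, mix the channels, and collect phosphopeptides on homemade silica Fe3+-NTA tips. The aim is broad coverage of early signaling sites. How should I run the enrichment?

TMT-labeled phosphopeptides can slip through Fe3+-NTA even when specificity and reporter ratios look fine, so I cannot rely on our unlabeled recovery. I will first split spare digest into labeled and mock-labeled halves. Each gets loaded in our usual buffer and in the first alternative worth trying, 0.5% acetic acid on a tip equilibrated with that acid at pH 3.0. Re-enriching flow-throughs and washes will show what fraction of phosphopeptide signal escapes. If the milder load loses less labeled material with acceptable specificity, I will use it for the time course.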